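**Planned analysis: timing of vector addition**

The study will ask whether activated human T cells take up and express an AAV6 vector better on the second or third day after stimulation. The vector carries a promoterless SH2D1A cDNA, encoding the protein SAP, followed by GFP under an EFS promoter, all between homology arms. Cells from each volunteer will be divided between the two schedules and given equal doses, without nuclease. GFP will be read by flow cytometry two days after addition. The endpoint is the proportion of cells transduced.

A reporter with its own promoter shows that a vector has reached a cell and is being expressed, independently of any neighbouring cDNA. This independence becomes a problem when fluorescence is taken to mean gene repair. In T cells from a patient lacking SAP, editing SH2D1A with this layout gives about half green cells and no recovery of SAP.

Our endpoint, however, is transduction. No nuclease is given, and no conclusion depends on the cDNA being expressed. A green cell has received the vector whether or not it makes SAP from it, and expression from unintegrated vector is a valid part of the signal.

We will therefore analyse GFP in the standard way. Debris, doublets and dead cells will be excluded, and an untransduced sample will set the positive gate for each schedule. For each volunteer, we will subtract the GFP-positive percentage for second-day addition from that for third-day addition. We will report the mean paired difference with its confidence interval, and adopt the schedule that transduces more cells.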